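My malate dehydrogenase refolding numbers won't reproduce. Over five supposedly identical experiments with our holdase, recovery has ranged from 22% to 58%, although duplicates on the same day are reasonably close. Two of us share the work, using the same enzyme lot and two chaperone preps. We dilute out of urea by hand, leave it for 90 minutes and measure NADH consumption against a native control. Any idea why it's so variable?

Hand mixing is my best bet, since aggregation competes with folding within seconds of dilution. Sort your five results by operator and prep, then have both people test both preps on one day, including controls without chaperone.

1. If recovery follows the person, add identical volumes into rapidly stirring buffer, with the holdase already present.
2. If it follows the prep, recheck concentration, spin out aggregates and use single-use aliquots.
3. If it only varies between days, make urea fresh to limit carbamylation, fix the unfolding time and refold in a 25 °C block.
4. If raw native rates wander, make fresh oxaloacetate and NADH, and dilute the control in low-binding tubes.

Take a three-hour reading too, since sampling before the plateau magnifies small rate differences.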